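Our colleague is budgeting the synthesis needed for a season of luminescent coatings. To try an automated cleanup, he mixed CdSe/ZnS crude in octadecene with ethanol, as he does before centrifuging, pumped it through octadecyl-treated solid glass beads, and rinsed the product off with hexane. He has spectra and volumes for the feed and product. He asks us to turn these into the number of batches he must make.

A batch count based on this run would probably be too high, because it would treat avoidable loading losses as permanent. Ethanol produces agglomerates that a centrifuge can collect, but they do not cling to beads by themselves. Retention depends on a coating of dot-bearing oil, and ethanol leaves less of it.

He should repeat the run with methanol, which keeps the octadecene separate so that it wets the packing. First he should find VE, the volume that clears 99.5% of a dye pulse. He can then condition with methanol and feed crude alongside methanol, starting at 2 mL of crude per 24 mL column. About 2 VE of methanol comes next. Only then should he use ethanol, the stronger extractant, for about 0.5 VE, stopping early if dots emerge. Hexane releases the product.

Recovery is product absorbance times volume over feed absorbance times volume, at the dilution-corrected first-exciton peak. The batch count is the amount required divided by (amount per crude batch × recovery). Roughly 80% is a reasonable placeholder, but it rests on limited evidence, so he should budget from his own repeat.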